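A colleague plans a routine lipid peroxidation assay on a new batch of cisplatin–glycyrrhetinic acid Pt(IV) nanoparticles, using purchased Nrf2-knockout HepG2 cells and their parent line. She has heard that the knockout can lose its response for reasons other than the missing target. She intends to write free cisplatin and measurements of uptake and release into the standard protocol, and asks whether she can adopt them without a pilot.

She can adopt them now. They are the default, because a vanished prodrug response, probably reflecting slower activation, cannot establish mechanism. What she cannot assume is that cisplatin will still work in her knockout. It can, but laboratories' results differ, so her first run should compare vehicle, prodrug and cisplatin in both lines. Each also needs serial measurements of total platinum, intact prodrug and freed ligand, whatever its glutathione content, since reduction may rely on protein cysteines. The protocol is approved, with mechanistic claims withheld until active-drug exposure is comparable.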